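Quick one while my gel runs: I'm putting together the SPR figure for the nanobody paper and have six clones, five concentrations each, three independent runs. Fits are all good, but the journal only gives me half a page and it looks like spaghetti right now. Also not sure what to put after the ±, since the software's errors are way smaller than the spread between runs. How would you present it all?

Show one representative run per clone as small panels, and let a compact table carry the replicates. After the ±, put the standard deviation of the three independent runs. The software's errors only describe how tightly each fit is constrained, so they miss variation in dilutions and surfaces.

1. Make a grid of two rows by three columns, with a shared time axis and, if responses are similar, a shared response axis.
2. Plot the five reference-subtracted concentrations from light to dark in one colour, with fits as thin black lines. Label each panel with the clone and KD, and use one concentration key if the series match.
3. Underneath, tabulate ka, kd and KD. Fit each run globally, then average the three results, rounding the SD to one or two significant figures. If runs differ severalfold, use the geometric mean and range.
4. Put all eighteen sensorgram sets, residuals and individual fit values in the supplement.

The legend could read: "Sensorgrams (colour) and global 1:1 fits (black) from one representative experiment. Values are mean ± SD of three independent experiments."

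If it's still cramped, show only the lead clones beside a log plot of ka against kd for all six, with diagonals marking equal KD. Draw it at final print size so the labels stay around 7 point.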